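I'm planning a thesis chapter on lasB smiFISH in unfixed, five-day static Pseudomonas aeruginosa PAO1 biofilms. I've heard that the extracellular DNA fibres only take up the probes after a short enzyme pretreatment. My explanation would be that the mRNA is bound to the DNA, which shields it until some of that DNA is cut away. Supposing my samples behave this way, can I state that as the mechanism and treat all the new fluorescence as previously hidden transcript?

You can offer it as the likely explanation, but you can't state it as a finding.

The effect itself needs no hedging. In these biofilms, intact fibres give no lasB signal, and fibres partly digested with DNase I do. Some matrix RNA is also complexed with extracellular DNA, including as RNA:DNA hybrids. That makes shielding plausible without proving it. A less likely possibility is that digestion exposes single-stranded DNA to which your probes bind, so you can't count every bit of added fluorescence as transcript.

Build the chapter on the procedure. Before hybridising, apply 0.1 mg/mL DNase I for 30 minutes at 37°C and rinse. Expect roughly five times the probe intensity, with the fibres still visible. At the same microscope settings, image an undigested reference and a digested sample given sense-strand probes, since scrambled probes can't reveal binding to the lasB gene. If sense and antisense label about equally, don't call the signal mRNA.

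Write that partial digestion permits lasB probe labelling, and put shielding in the discussion as the probable reason.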